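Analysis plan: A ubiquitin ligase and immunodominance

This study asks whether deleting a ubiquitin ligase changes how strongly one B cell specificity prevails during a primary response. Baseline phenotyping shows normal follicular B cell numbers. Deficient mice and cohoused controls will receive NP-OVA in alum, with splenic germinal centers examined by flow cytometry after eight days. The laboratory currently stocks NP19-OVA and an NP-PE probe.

The conventional comparison, NP frequency after NP19-OVA, starts with NP dominance near its ceiling and could miss an increase. We will instead select two conjugates, near 3 and 9 NP per OVA, whose wild-type pilots show coexisting populations with opposite hierarchies.

NP-PE and OVA tetramer staining will supply our primary endpoint, which is OVA/NP per mouse for the first conjugate and NP/OVA for the second. We will compare genotypes separately for each. Only an increase in both ratios in deficient mice will support the claim that the ligase restrains dominance.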